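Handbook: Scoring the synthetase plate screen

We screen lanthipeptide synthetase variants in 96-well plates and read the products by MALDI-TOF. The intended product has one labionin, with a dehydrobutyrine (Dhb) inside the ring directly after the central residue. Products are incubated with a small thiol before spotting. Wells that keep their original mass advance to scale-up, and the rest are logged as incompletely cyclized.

1. Keep wells showing one adduct. Labionin can activate adjacent Dhb despite its crowded quaternary carbon, so correct products may react.
2. Retest 10 µM peptide with 10 mM β-mercaptoethanol (20 mM Tris, pH 8.0, 37 °C), because these conditions barely touch linear Dhb.
3. Read +78.01 Da at one and five hours. Expect roughly one-third conversion, then mostly adduct. Evidence covers one scaffold, so include a verified labionin standard.
4. Score closure by absent iodoacetamide labeling, suppressed ring fragmentation and labionin in derivatized hydrolysates, since thiol uptake cannot decide it.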